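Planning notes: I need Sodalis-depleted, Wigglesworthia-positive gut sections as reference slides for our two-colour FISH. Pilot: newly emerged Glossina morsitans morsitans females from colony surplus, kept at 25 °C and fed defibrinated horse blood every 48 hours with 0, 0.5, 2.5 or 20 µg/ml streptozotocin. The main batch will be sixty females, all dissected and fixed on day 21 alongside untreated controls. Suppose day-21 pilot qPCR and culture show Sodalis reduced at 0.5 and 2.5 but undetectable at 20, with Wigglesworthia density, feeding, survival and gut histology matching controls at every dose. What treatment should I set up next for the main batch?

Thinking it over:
These slides need to show Wigglesworthia in normal-looking gut with no Sodalis signal, and only the top dose is a candidate, since partial depletion would leave cells for the probe to find. I should consider whether undetectable really means absent enough for microscopy. Culture alone could miss a fastidious or injured organism, but qPCR agrees, and it would also count dead cells that retained DNA. Abundant ribosome-rich bacteria escaping both measurements seems very unlikely.

Streptozotocin itself deserves a thought, because it is a DNA-alkylating nitrosourea attached to a sugar. Its resemblance to N-acetylglucosamine gives it a route into Sodalis, which feeds on that sugar, but it could in principle injure gut epithelium or the bacteriome too. The pilot addresses this at the very dose and age I need, with Wigglesworthia density, histology, feeding and survival all unchanged. Density isn't quite ribosome content, yet a population that holds steady for three weeks in intact tissue should hybridise well. Effects on fertility or offspring don't bear on females fixed on day 21.

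The drug also decays quickly in warm blood, so the nominal concentration probably overstates what the flies swallow. Whatever loss occurs was already part of the successful pilot, however, and the same handling will reproduce it. Rebound would concern me if I stopped dosing early or kept the flies longer, but I intend neither. Continued treatment also covers any Sodalis picked up again during feeding.

Finally, colony surplus could differ from the main batch in starting symbiont load, but these will be newly emerged females of the same colony, and the untreated flies already planned will show what was there to remove.

I see no gap between what was piloted and what I need, and I'm quite sure it will carry over. I'll set up the sixty females at 25 °C on 20 µg/ml streptozotocin in defibrinated horse blood every 48 hours, then dissect and fix them on day 21 alongside their controls.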